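A cell biologist would naturally assume that airway cells with normal growth and markers can still build an airway lining. Yet pig cells kept for many passages in ambient oxygen pass those checks and nearly always detach during differentiation. Nobody knows why.

A gene editor might equally trust a glowing reporter. When driven by a separate promoter, though, it can mark cells that lack the intended protein, possibly through interference between promoters. Both workers observe something that remains normal even when the goal is missed.

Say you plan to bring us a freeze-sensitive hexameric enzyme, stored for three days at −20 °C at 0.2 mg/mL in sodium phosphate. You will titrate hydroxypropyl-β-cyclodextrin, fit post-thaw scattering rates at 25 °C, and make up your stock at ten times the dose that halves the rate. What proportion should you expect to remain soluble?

Your fitted rate, like those markers and that reporter, can look excellent in a failed sample. The resemblance is one of inference only. Here the biggest particles supply most of the signal, and an additive that stops them enlarging suppresses the rate even if they contain almost all your enzyme. Expecting full recovery could cost you the stock.

Neither a flat trace nor a tenfold margin predicts the soluble proportion. Cyclodextrin can suppress the rise at 1 mM or less yet need 75 mM to prevent precipitation, while for other proteins low doses do reduce damage. Before committing your stock, extend the series from well below 1 mM to about 100 mM and include never-frozen enzyme. We will measure the absorbance lost on ultracentrifugation, and you should set your dose where that loss reaches zero.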